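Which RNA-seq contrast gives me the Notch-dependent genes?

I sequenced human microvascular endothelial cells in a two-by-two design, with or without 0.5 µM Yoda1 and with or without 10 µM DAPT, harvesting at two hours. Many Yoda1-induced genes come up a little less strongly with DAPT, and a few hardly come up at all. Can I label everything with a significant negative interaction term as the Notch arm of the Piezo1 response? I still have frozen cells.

That contrast finds genes whose induction is sensitive to DAPT, but it cannot tell you why. At your dose, DAPT can remove about 30% of the calcium entry triggered by Yoda1, which could mildly dampen many genes. Your nearly abolished genes are better candidates. Sorting out the rest requires thawing those cells.

Start with calcium. Set up vehicle, DAPT and 5 µM GI254023X, each with and without Yoda1, copying the timing of your sequencing experiment. Incubate with 2 µM fura-2-AM for an hour, allow a 30-minute wash, and collect 60 seconds of baseline before the agonist goes in. Sum the area under the baseline-corrected 340/380 curve over a constant window that takes in the sustained phase. Subtract the corresponding agonist-free area, then calculate:

Fraction lost = 1 − (area with inhibitor / area with vehicle).

Don't borrow the 30% value. It has a narrow evidential basis and no known mechanism, and it may vary with cells and timing. Don't rescale your counts by your own value either, since expression can be nonlinear in calcium. You could titrate Yoda1 down to reproduce the DAPT calcium trace and compare induction, although that control is unvalidated.

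The deciding comparison is GI254023X, which blocks ADAM10 and can prevent Notch1 cleavage with no detectable change in influx. In the same six conditions, assay cleaved Notch1 at half an hour and RNA at two hours, checking HES1, HEY1 and DLL4 as known targets. Express everything relative to the common vehicle group, because near-background cleavage in inhibitor-only samples makes an unstable denominator. Add NOTCH1 knockdown, with its own calcium measurement, as neither protease acts on Notch alone.

Assign genes to the pathway when calcium-sparing interventions also reduce their induction. Where only DAPT does so, despite the others blocking cleavage, suspect the upstream effect. Until then, call your list "DAPT-sensitive" and state the calcium explanation.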